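Can a model score better by getting something wrong? Some molecular energy models add fixed single-atom terms to fitted interactions. Setting those terms from the average training energy makes loose atoms as stable as the molecule. Test errors improve slightly, yet unsampled barriers can become drops, probably because the interactions never form a deep binding well. Whatever is adjustable bends around whatever was imposed.

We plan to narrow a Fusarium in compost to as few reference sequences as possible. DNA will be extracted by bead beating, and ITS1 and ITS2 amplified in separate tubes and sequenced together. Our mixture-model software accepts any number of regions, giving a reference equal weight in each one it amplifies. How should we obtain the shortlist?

Equal weighting is also imposed, so any departure from it must surface in the fitted quantities.

| | Energy model | Fungal mixture |
|---|---|---|
| Imposed | Atomic terms | Equal regional yields |
| Adjustable | Interactions | Reference frequencies |
| Risk | False energy drops | False candidates explaining surplus reads |

Joint reconstruction fits read counts and does not intersect lists. With bacterial 16S, PCR bias and sequencing errors recruit extra references, leaving many species better resolved by one region. For ITS this is a suspicion, so test it. Reconstruct the whole community from ITS1, ITS2 and both, with identical settings. In each run, normalize the frequencies of your species' references to proportions p, and calculate the effective number of candidates, exp(−Σ p ln p). Report all three values, and provisionally keep the narrowest list.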